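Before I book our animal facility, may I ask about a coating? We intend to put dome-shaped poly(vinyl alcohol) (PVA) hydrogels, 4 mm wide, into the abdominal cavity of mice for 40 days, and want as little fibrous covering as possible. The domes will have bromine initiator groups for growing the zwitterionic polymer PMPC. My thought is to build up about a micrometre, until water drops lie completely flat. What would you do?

Grow a nanometre layer instead, using free initiator to keep the chains short. On PVA in the mouse abdomen, that prevents encapsulation at 40 days with almost no change in wetting. Your micrometre layer would wet perfectly and yield capsules several times thicker than uncoated gel would.

Put the domes in water containing 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate (the free initiator), 50 mM CuBr₂/tris(2-pyridylmethyl)amine (1:4) and 10 mM NaBr. Bubble argon through for at least 30 minutes, illuminate at 365 nm for 20 hours, and wash well. Look for surface phosphorus to confirm the graft, since a drop cannot show it.

*"Can I count on that working for our domes?"*

You have good grounds, because your material, site and duration match those where it works. It isn't a guarantee for every preparation, and nominally ten repeat units need not be the best length. Make the short version, implant it beside bare and initiator-only domes for 40 days, and retain it if both capsule frequency and thickness improve on bare gel.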